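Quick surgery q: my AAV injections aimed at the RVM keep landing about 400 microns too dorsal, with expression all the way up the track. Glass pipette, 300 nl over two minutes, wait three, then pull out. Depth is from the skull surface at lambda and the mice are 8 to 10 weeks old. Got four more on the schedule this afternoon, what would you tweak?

I'd change the depth reference and slow the injection. You probably have both a shallow tip and reflux, which also shifts the apparent center of expression upward.

If you can, look at your old sections before starting. A track ending above the RVM means a depth error, while one reaching it with expression mostly above means reflux, and going deeper won't fix that.

- Level bregma and lambda to within about 50 microns, since pitch errors matter this far back. Check where your coordinate was zeroed, too. Using a depth from dura at the skull surface could explain much of your miss. Typical targets are about 5.6 to 6.0 mm behind bregma, on the midline, and 5.6 to 5.9 mm below the skull at bregma.

- If the tracks end short, add the measured shortfall. If you can't tell, go 200 microns deeper rather than the full 400, because the ventral surface and basilar artery are close.

- Drop to 150 to 200 nl at about 50 nl per minute. Your current 150 nl per minute encourages backflow. If you need all 300 nl, give it over six minutes.

- Wait ten minutes, raise the pipette 100 to 200 microns, pause another minute or two, then withdraw over two to three minutes.

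- Use a long, slender taper with a 20 to 30 micron tip, and check that the shoulder clears the skull at full depth. Nick the dura to prevent dimpling, avoiding the sinus, and rinse virus off the outside before entry. Watch the meniscus, since a blocked tip can release its load on the way out.

For today, I'd use the slower delivery in all four. If your protocol allows, make the first a terminal dye injection and cut the fresh brainstem to check depth before committing the other three. Otherwise, add a few fluorescent beads to the virus so you can locate the injection site independently of expression.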